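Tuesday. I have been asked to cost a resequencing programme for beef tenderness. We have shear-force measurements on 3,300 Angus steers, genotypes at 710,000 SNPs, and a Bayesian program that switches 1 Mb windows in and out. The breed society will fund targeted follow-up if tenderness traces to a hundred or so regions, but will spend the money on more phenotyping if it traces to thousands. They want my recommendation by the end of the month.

My recommendation hinges on P, the proportion of active windows. With over 200 SNPs per steer, a common-variance fit could include nearly everything and wrongly rule out resequencing. Window-specific variances would just hand back my starting guess. So I'll estimate P on about 50,000 evenly spaced SNPs with a common variance, then fix it at that posterior mean when ranking regions at full density. Thinning doesn't move causal loci. This is unproven for real traits, so before budgeting I'll check that distant starts recover a known P simulated on our genotypes.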